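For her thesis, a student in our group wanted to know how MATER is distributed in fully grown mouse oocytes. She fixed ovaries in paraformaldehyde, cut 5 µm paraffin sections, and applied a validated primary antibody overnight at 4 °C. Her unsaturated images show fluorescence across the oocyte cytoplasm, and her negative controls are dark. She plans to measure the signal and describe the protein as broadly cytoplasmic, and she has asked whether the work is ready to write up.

She should measure the existing images and report the cytoplasmic distribution as planned, outlining each oocyte, excluding its nucleus, and subtracting background from the mean. Overnight incubation is a concern in paraformaldehyde-fixed whole mounts, where it can give MATER a false cortical ring. She stained paraffin sections, which present the interior directly to antibody and are the usual check on such rings, so her protocol can stand. Reports of the whole-mount effect are mixed, and if she later uses intact oocytes she should compare prompt and delayed staining herself.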